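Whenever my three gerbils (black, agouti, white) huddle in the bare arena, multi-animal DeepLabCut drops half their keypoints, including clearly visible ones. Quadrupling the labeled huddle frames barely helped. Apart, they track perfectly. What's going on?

Most likely the network finds those keypoints, then discards them during assembly, when it has to decide which gerbil owns each one. In a huddle the links between body parts become ambiguous, which would explain why more labels barely helped.

Since your gerbils look different and stay in view, I'd bypass assembly with a single-animal DeepLabCut project whose body parts are black_nose, agouti_nose, white_nose and so on. Each point then has its identity built in and is always predicted. Convert your existing labels with a short script, making sure each gerbil has the same name in every frame. Avoid strong color or brightness augmentation.

This can add misplaced points, so check paws and tails, whose ownership is less obvious. Compare both models on hand-labeled huddles excluded from training, counting missing points as errors.

To confirm the cause before converting, run create_video_with_all_detections on a short analyzed huddle clip. With a bottom-up model, this shows the points before grouping. Compare it with your final output to separate these causes:

1. If the points are present in the raw detections but missing later, assembly or tracking is losing them, so go ahead and convert. If wrong points would cost you more than gaps, stay in multi-animal mode, set identity to true, recreate the training set and retrain. Then use identity_only when assembling and tracking. Also check that minimum tracklet length isn't removing short fragments.
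2. If you use a top-down model and most of an animal vanishes at once, its detector is probably merging overlapping gerbils into one box. Inspect the boxes, and switch to the single-animal project or a bottom-up model if so.
3. If the points are weak or absent even in the raw detections, look for inconsistent huddle labels, since visible points left unlabeled can teach the network to ignore them. Nearby points of the same type can also merge, which higher input resolution helps. If lowering pcutoff to 0.1 restores correctly placed points, your cutoff was hiding them.

Points that really are buried will stay unreliable with any method, even though single-animal mode gives them coordinates. Drop those with low confidence, leave long gaps unfilled, and score those stretches as huddling, using each gerbil's visible points for its approximate position.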